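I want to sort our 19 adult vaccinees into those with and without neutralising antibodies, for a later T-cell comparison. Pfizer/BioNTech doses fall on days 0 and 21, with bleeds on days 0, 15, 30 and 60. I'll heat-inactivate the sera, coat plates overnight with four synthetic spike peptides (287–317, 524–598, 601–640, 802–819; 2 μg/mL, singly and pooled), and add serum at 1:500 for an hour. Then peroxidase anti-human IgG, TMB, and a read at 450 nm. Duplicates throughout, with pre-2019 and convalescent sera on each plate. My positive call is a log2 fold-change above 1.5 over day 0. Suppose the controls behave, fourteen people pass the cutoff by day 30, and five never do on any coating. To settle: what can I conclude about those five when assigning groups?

I need to ask whether someone with good neutralising antibodies could be negative on these plates. The assay detects IgG binding to four synthetic fragments, whereas most vaccine-induced neutralisation comes from antibodies recognising folded surfaces on the receptor-binding domain, with some contribution from the N-terminal domain. The receptor-binding motif, roughly residues 438–506, is absent from the panel. Peptide 524–598 includes only the tail of the receptor-binding domain and cannot reproduce its fold. Some antibodies to these linear regions may neutralise, but a person can neutralise strongly without them.

Could that gap account for five people out of nineteen? I think it easily could. Nearly all immunocompetent adults develop neutralising antibodies against the vaccine strain after two Pfizer/BioNTech doses, while responses to individual linear epitopes vary considerably. Five true failures would be surprising unless the cohort were substantially immunocompromised. Well-behaved convalescent controls show that the plates detect peptide antibodies, but they don't show that every neutralising serum contains them.

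I also wonder whether the 1:500 dilution or a high day 0 signal could keep a modest response below the required 2.8-fold rise. That could explain borderline cases, but adjusting the dilution or cutoff would not restore the missing epitopes.

So I can conclude only that these five had no above-threshold IgG rise against these peptides. They most likely do have neutralising antibodies, and I would not assign them to a non-neutralising group. The fourteen positives have not been shown to neutralise either. I would test all nineteen at days 30 and 60, with day 0 as a baseline, using a pseudovirus neutralisation assay or a validated ACE2-blocking surrogate. I expect all or nearly all to be positive, so I would plan to compare T-cell responses against neutralising titre as a continuous measure.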